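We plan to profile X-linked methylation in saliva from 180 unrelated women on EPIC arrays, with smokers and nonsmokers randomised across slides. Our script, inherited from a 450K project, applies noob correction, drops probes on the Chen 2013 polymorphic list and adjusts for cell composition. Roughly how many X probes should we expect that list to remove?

Slide effects would be most people's first concern, but randomisation keeps them from systematically tracking smoking. I would look instead at your reliance on a borrowed catalogue for one particular part of the data. A filter can remove only what its compilers recorded, so anything they didn't survey passes as though it had been inspected and found sound.

Here that part is the X, and the answer happens to be known: you will lose none. The Chen polymorphic list has no X or Y entries, probably because of the variant reference behind it, although its cross-reactive companion covers both. Being a 450K resource, it also says nothing about probes added for EPIC. Variant-affected probes would survive, and a chance genotype imbalance could look like an effect of smoking.

Sex-chromosome coverage varies among these lists, so don't estimate X losses from an overall percentage. Take a recent annotation for your EPIC version, join it to the manifest, and count unique flagged probes by chromosome. Require X entries, ideally with variants assessed in the last five bases and extension site. At allele frequencies above 1%, the 450K loses about 150–180 X probes, but EPIC will differ, so plan around your own count.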